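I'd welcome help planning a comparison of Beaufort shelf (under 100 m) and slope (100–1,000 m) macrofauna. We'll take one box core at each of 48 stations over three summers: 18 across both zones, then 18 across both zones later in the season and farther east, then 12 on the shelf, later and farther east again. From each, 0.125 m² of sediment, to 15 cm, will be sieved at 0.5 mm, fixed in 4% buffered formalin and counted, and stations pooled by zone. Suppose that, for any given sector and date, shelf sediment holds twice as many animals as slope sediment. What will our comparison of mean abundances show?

Each sample covers an eighth of a square metre, so rough densities of 1,000–5,000 animals per square metre would give 125–625 animals. Counts should be ample, and nothing in the sieving or fixation should saturate. The sieve will miss the smallest animals, perhaps more so on the slope, but a large distortion would require substantially different retained fractions. The result is best defined as abundance of macrofauna retained at 0.5 mm.

The larger issue is that slope sampling stops before shelf sampling does. If the first two summers are split evenly, there will be 30 shelf and 18 slope stations. Twelve shelf stations, or 40%, will come from a sector, season and year with no slope counterpart.

Let slope density average S over the first two summers, so that shelf density averages 2S. If the third summer's shelf density is r times that earlier shelf average, the pooled shelf mean is (18 × 2S + 12 × 2Sr)/30. The shelf-to-slope ratio is then 1.2 + 0.8r. A third summer half as rich gives 1.6, an equally rich one gives 2.0, and one three times as rich gives 3.6. Keeping the ratio within 10% of two requires r to lie between 0.75 and 1.25. Severalfold differences are plausible along the Beaufort margin, given river sediment, local upwelling and seasonal recruitment. Because longitude, date and year advance together, their contributions cannot be separated.

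The pooled comparison should show more animals on the shelf, but it will not reliably recover the twofold difference, and the direction of the bias cannot be known beforehand. The zone effect should instead be estimated within each of the first two summers, using a count model with zone and cruise terms, which should give about two. The final 12 stations should be reported separately or, preferably, reallocated as roughly six shelf and six slope stations matched by sector and date.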